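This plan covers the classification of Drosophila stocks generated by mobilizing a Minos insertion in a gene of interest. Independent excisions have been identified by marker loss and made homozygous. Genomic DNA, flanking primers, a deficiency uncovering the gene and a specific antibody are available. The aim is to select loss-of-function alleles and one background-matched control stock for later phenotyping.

Because a specific antibody exists, protein can be tested directly. Flanking PCR misses small or distant lesions, and a complete excision with intact exons can still lack detectable protein. Every stock will therefore be stained first, beside positive and null controls. Band size alone will neither exclude a stock nor qualify it as the control, which must show normal protein and phenotype. Stocks with reproducibly reduced signal will undergo complementation testing over the deficiency, followed by sequencing of the whole locus, including introns, against the parental chromosome. Such hidden alleles are thinly documented, so no frequency is assumed.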